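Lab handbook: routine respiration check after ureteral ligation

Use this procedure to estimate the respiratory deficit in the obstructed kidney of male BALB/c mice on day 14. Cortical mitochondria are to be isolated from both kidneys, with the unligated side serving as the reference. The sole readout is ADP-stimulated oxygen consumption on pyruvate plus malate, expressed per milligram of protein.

1. Confirm the substrate. The unligated kidney misleads when it has changed too, as on succinate, where its ADP-stimulated respiration is about half that of shams. On pyruvate plus malate, it looks normal in these mice at this time.

2. Prepare and assay both sides together, so that handling is comparable.

3. Limit the conclusion to this readout, because other endpoints need their own comparison with shams.

4. Report the usual paired difference, obstructed minus unligated, with its confidence interval. A sham reference would give about the same deficit here.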